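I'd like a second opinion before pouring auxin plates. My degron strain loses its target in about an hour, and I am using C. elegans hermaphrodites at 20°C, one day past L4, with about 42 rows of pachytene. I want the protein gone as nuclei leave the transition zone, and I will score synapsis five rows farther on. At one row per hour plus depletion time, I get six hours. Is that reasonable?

Yes, use six hours. One row per hour becomes misleading when nuclei cross the last 20 or so rows of pachytene, where they slow down and transit takes about one and a half times as long as predicted. Your nuclei cover only the first five of about 42 rows, well short of that stretch. They move at roughly 1.2 rows per hour there, so the usual rule is off by only about a row. Allow one hour for depletion and five for travel, then dissect and score as planned.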